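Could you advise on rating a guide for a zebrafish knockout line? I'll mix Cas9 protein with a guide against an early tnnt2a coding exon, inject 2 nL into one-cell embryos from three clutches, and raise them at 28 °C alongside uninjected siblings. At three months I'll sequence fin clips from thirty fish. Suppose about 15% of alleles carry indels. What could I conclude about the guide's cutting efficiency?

I first ask what those fin clips measure, which is indels in fish that survived three months. The tnnt2a gene encodes cardiac troponin T, which the heart needs to beat. Embryos with extensive biallelic disruption develop silent hearts and oedema and die as larvae. An excellent guide would therefore remove its own best evidence, leaving lightly edited mosaics and poorly injected fish. A weak guide could give the same 15%, but with few heart defects and nearly normal survival.

I also wonder about toxicity from Cas9 protein, but it is generally well tolerated at usual doses, and nonspecific deaths would select on editing far less directly than losing the heartbeat does.

So I would conclude only that the guide cuts and that survivors carry about 15% indel alleles in their fins. That probably underestimates its efficiency, possibly severely. To rate it, I would sequence randomly chosen embryos at 24 to 48 hours, including those without a heartbeat, which are still alive then, and record silent hearts and later survival against the uninjected siblings. For the line, I would lower the dose if necessary, outcross surviving founders and keep heterozygous frameshift carriers.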